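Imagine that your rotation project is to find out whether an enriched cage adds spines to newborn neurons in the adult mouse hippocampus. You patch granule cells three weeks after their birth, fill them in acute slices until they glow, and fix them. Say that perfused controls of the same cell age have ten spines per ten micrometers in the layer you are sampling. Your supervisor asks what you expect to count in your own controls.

Tell her five or six, because the starting estimate is the perfused density times 0.56. You may have guessed higher, since fills are bright and CA1 gains spines after slicing. But those are different, unpatched neurons. Your young cells may retract spines, and no dye reveals what has gone. That mechanism is unproven and the evidence is thin, so check the filled-to-perfused ratio in a pilot. Then compare enriched fills with control fills. Both groups should drop roughly in proportion, so their ratio transfers between preparations better than their densities do.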